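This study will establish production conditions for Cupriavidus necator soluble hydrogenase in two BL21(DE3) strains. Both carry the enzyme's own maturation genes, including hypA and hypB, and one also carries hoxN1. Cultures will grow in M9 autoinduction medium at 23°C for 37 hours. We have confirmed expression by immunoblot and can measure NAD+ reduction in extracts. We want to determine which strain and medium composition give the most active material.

The primary analysis will compare nickel response curves. A single generous dose could conceal the permease's advantage, because 25–100 µM can depress activity and growth in that strain.

Each strain will be grown in triplicate with 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, and final density will be recorded. Extracts prepared under argon with 50 mM succinate will be assayed under H2 with NAD+ and 5 µM NADH. Specific activity will equal (ΔA340/min × assay mL)/(6.22 × path in cm × mg protein). We will plot every replicate, select each strain's lowest dose giving maximal activity, and compare strains at those doses.

We expect 1 µM to suffice for both, with HoxN1 giving roughly two to three times the activity. Additional nickel should not close that gap, although it can partly rescue strains lacking HypA and HypB.

These expectations require checking because evidence across laboratories is inconsistent. For unexplained reasons, IPTG-induced regulatory hydrogenase can benefit from 100 µM even with a permease. Our measured curves will therefore govern the choice.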